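A mouse geneticist would naturally take a gene-disrupting insertion with severe effects for a complete knockout. Yet an insertion in Sema6a leaves certain retinal neurons normal, whereas deleting the gene shrinks their branches. Some function probably persists. Generally, a reference that falls short of zero can conceal a dependence.

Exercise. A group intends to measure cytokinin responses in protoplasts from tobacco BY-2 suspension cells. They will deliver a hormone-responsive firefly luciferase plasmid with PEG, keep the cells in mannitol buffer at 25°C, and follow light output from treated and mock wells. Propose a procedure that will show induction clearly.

Solution. This comparison also relies on an inactive reference, and any lingering activity will reduce the apparent effect. The unstimulated promoter stands in for the disrupted gene. If its product accumulates before treatment, expression could look nearly independent of cytokinin. Deletion solves the mouse problem, but accumulation calls for earlier measurement.

In Arabidopsis suspension protoplasts, overnight recovery raises background and can hide most induction, probably in this way, although native genes remain responsive. Tobacco may behave similarly and needs checking. Begin with 200 µM luciferin 6 hours after transfection and 1 µM trans-zeatin an hour later. Alongside, test 4-hour, 8-hour and overnight rests, with four wells per condition. Choose the clearest separation from mock relative to replicate scatter, regardless of brightness.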